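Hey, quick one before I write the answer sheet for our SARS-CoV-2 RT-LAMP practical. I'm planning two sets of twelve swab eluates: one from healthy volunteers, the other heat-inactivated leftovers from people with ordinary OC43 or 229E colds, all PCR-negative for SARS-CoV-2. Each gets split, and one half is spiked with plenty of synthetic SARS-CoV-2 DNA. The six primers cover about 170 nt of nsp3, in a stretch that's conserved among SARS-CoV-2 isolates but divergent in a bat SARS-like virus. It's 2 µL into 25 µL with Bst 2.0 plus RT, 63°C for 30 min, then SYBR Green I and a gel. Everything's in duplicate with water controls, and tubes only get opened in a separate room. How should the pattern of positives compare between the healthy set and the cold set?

The comparison depends on whether anything in the cold samples can start or block amplification. Cross-reaction is the obvious candidate, since OC43 and 229E also encode nsp3, and heat inactivation can leave their RNA amplifiable. However, LAMP needs several primer sites to match in the correct order and spacing. A stretch that already diverges in a bat SARS-like virus should be far more different in these distant relatives. Efficient amplification within 30 minutes would require a degree of similarity that is very unlikely here.

A second possibility is that mucus, nucleases or transport medium in the cold eluates could suppress the spiked reactions. Adding 2 µL to 25 µL dilutes the eluate 12.5-fold, and Bst 2.0 tolerates ordinary swab material fairly well. With abundant template, inhibition would have to be nearly complete to erase an endpoint positive. A modest delay is more plausible and would not change the score.

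Finally, SYBR Green I responds to any double-stranded DNA, including host DNA and primer artefacts. The host DNA in 2 µL is roughly in the nanogram range, against micrograms of LAMP product, so it should not mimic a positive. The short incubation limits spurious amplification, the separate room limits carryover, and the water controls and gel help reveal either problem.

The answer sheet should therefore show the same pattern in both sets: all twelve spiked halves positive and all twelve unspiked halves negative, with negative water controls. Positives should turn green and give a ladder of bands, while negatives should stay orange with no ladder. This would show that the cold samples neither cross-react nor prevent detection of a strong spike. Because the spike is DNA, it does not test the reverse transcription step.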